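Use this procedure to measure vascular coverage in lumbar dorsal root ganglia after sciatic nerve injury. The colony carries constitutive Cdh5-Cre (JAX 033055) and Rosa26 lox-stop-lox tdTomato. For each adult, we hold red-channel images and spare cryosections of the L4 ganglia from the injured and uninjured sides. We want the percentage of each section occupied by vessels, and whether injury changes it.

These images arise because Cre permanently activates tdTomato in a cell and all its descendants. With this driver, that includes nearly all lumbar dorsal root and nodose neurons, probably owing to a short period of embryonic promoter activity. Red area therefore overstates vascular area.

1. Stain spare sections for CD31 and NeuN, because red signal alone cannot distinguish vessels from neurons and their axons.
2. Calculate coverage as 100 times the area of CD31-positive tubular profiles divided by ganglion area. This is the essential step, since neuronal shrinkage could otherwise look like vessel loss.
3. Count the red fraction of NeuN-positive cells in several untreated adults, because the pattern is established for only one Rosa26 allele. Use vessels to confirm detection and reporter-negative littermates to exclude autofluorescence.
4. Score any sympathetic ganglia separately, because stellate neurons stay negative and would give false reassurance.
5. Consider Tie2-Cre (JAX 008863) for future cohorts, because it leaves dorsal root ganglion neurons unlabeled. Retain CD31 staining, since macrophages can be red with either driver.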